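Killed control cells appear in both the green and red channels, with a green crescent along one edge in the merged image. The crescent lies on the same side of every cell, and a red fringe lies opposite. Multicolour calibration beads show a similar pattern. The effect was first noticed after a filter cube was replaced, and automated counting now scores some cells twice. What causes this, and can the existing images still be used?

The red and green images are out of register, almost certainly because the replacement cube has a slightly different filter wedge or alignment. The beads confirm an optical shift, and your existing images should be usable if you saved the separate channels.

1. Image multicolour beads with the same objective and cubes before touching anything, since reseating the cube may change the offset.
2. Measure the red-to-green displacement at the centre and corners. A constant offset needs only a translation, while a varying one needs an affine correction.
3. Apply that correction to copies of all images taken since the replacement, using Translate in Fiji for a simple shift, and crop the unmatched borders. Avoid aligning live/dead samples automatically, because their channels contain different cells.
4. Check that the crescents disappear from each session's killed controls, then rerun the counts and compare a few fields by hand.
5. Reseat the cube and check that its filters sit flat. If the shift persists, keep correcting it in software, or use zero-pixel-shift filters or a multiband set.

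Double counting can persist after alignment because killed cells often retain some green signal. Make one mask from both aligned channels and classify each cell once by its red-to-green ratio. Reset that cutoff with live and killed controls, as the new cube may also have changed brightness and bleed-through.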